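When you call m5C from tRNA bisulfite sequencing with similar genes pooled into clusters, a retained C may not come from a cytosine. In early zebrafish embryo libraries made with AlkB and TGIRT, elongator Met-CAT, which pools C20 and U20 members, shows C retention at position 20, though which members supply it is unresolved. Ordinary scoring could report false m5C there, and correcting for dilution by U members would enlarge any artefact.

In zebrafish TGIRT libraries without bisulfite, several clusters show misincorporation at positions 20, 20a and 20b that survives AlkB. The likely source is a modified uridine, probably acp3U. TGIRT often inserts G at such sites, so the read shows C. Misread U20 transcripts are therefore the likely explanation for the Met-CAT retention, although incomplete conversion or genuine m5C in C20 members remains possible. Met-CAT also carries m3C20, a less likely source because AlkB erases its signature.

Ignoring other miscalls:

Retention = C/(C+T) ≈ f·m + (1−f)·e

Here f is the share of transcripts encoding C, m is their conversion-resistant fraction, and e is the rate at which U members read as C. Dividing by f is valid only when e is negligible, so U members must measurably read almost entirely as T. Do not borrow e from other clusters or samples: in zebrafish Ala-TGC/CGC, position 20 misincorporation differs about twofold between ovary and eggs.

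This artefact cannot arise where every expressed member encodes C. Even there, watch for false retention from incomplete conversion in stems or over-trimming of leading Ts at 5′ ends.

One way to obtain controls is to split the RNA into untreated, AlkB-only and AlkB-plus-bisulfite libraries. To trace a signal, first try separating members by differences elsewhere in the read that survive conversion. Never use the queried base or other C/T differences. Then count Cs at the site in each group. If U members read as C without bisulfite and only they show C after it, report an artefact. If C members retain C while neighbouring cytosines convert, check for leftover m3C and validate the site independently. If members are inseparable, report unresolved C retention.

The effect is not established at other positions, in other organisms or with other reverse transcriptases, but the precaution is cheap, so take it there too. Before calling any site, list the base each expressed cluster member encodes. Wherever C and U are mixed, especially at position 20, withhold both the m5C call and the dilution correction until you know which members supply the Cs.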